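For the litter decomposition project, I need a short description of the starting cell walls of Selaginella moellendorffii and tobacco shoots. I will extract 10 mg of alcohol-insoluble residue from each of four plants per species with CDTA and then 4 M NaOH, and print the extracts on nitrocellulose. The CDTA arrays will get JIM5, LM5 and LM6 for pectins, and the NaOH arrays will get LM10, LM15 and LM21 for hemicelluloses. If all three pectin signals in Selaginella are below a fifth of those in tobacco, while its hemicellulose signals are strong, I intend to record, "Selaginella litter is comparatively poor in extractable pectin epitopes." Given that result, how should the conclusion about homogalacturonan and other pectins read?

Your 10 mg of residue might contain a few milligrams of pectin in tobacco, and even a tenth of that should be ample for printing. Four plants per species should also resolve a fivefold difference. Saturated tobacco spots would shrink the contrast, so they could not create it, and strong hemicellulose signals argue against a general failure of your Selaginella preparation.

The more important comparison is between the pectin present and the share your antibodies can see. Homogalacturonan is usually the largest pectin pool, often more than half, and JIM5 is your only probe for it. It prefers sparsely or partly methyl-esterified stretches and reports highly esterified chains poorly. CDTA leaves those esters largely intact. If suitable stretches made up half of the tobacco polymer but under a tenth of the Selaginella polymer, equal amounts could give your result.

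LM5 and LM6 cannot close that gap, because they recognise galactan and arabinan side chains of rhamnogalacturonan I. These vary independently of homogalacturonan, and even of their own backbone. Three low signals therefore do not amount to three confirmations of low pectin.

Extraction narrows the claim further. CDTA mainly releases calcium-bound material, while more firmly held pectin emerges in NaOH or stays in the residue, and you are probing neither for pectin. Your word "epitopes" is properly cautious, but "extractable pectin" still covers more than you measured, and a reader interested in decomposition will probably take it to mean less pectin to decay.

When NaOH reaches the pellet, it swells the wall, breaks ester links and frees polymers that removing calcium left behind. Any pectin among them is printed alongside your hemicelluloses. Could Selaginella put most of its extractable pectin there? Nothing guarantees that so distant a relative behaves like tobacco, and you will already have the extract to find out.

Chemistry alone cannot predict the split. Experimental results in spikemosses, so far limited, indicate that their homogalacturonan, galactan and arabinan epitopes tend to emerge mainly in NaOH, for reasons still unclear. Nor would you deduce that JIM5 still detects homogalacturonan in that extract, given that alkali strips methyl esters, but it does. Stripping them also lets LM19 recognise formerly highly esterified chains there, easing the coverage problem.

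Record only, "CDTA extracts of Selaginella gave less than a fifth of the tobacco pectin signals," and draw no conclusion of scarcity. Probe both species' NaOH arrays with JIM5, LM5 and LM6, where much of the missing signal probably lies. Add LM19 in case JIM5 under-reports the de-esterified homogalacturonan.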